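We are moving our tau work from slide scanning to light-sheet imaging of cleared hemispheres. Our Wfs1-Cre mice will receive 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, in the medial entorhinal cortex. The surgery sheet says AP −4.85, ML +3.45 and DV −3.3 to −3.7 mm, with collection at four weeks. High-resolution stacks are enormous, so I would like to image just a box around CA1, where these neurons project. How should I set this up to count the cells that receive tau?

**Best answer:** Enlarge the box to include the dentate gyrus and injection site, and replace that DV range with one value. Wfs1-Cre alone does not confine spread to CA1. At your AP and ML, DV −3.3 sends tau to CA1 and the subiculum, with little in the dentate. DV −3.7 sends it to the dentate, with weaker CA1 labeling. Your cropped stack would make a change of destination look like poor spread, on any microscope.

1. Choose −3.3 if CA1 is your target.
2. Pilot both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and see whether the axons end in CA1 stratum lacunosum or the dentate molecular layer. Evidence for the depth effect is thin and establishes no sharp boundary, so you need this calibration.
3. In each experimental brain, map the injection's center and ventral extent. Have someone classify placement with the hippocampus masked, and keep dorsal and ventral animals separate.
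4. Reslice the volumes sagittally from about 0.9 to 3.2 mm lateral. In both subfields, count somata with at least twice the human tau signal of negative neurons in the same plane. Check antibody penetration against some conventional sections.
5. Divide each count by subfield area, then subtract dentate density from CA1 density for each mouse. Expect a positive value after dorsal injections and, less certainly, a negative one after ventral injections.
6. Confirm transfer. Brains collected at one week should have tau largely confined to entorhinal neurons. Also reserve tissue for in situ hybridization against transgene RNA, because CA1 neurons express Wfs1 and can make human tau if stray virus reaches them.

If dentate somata light up after a deep injection, do not conclude that Cre specificity failed. The dentate lacks Wfs1, so tau in those cells supports transfer.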